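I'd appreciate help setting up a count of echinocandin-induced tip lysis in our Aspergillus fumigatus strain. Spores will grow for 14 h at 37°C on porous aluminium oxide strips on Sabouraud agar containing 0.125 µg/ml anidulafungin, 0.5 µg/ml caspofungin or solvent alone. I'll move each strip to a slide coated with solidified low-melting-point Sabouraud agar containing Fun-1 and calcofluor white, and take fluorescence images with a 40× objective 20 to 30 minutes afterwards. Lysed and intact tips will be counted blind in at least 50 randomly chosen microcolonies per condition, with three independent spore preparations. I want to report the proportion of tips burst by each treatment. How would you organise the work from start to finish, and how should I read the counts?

The count needs to reflect damage done before transfer. Calcofluor white can disturb wall assembly, so could it burst weakened tips? Its effect depends mainly on continued growth in the dye, and yours is a 20 to 30 minute stain after 14 hours on drug, during which burst tips accumulate. The hyphae also stay on their strip over Sabouraud agar, avoiding osmotic shock. Any added lysis should be small by comparison, so keep the staining as planned.

For each spore preparation, pour all three media from one batch with matched solvent, and inoculate sparsely enough to keep microcolonies separate. Code the strips and stagger inoculation and transfer so that each gets the same growth and staining time. Photograph random fields at fixed settings, focusing through each colony.

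Define the categories beforehand. A lysed tip has a ruptured apex with expelled contents, while an intact tip has a continuous calcofluor outline enclosing its Fun-1-stained cytoplasm. Score every visible tip in your 50 or more microcolonies, then divide lysed tips by total tips for each condition and preparation. Your sample size is three preparations.

Report the three percentages and their mean for each treatment, alongside the solvent values. A consistent excess over solvent is the tip lysis caused by that drug at the tested concentration after 14 hours.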